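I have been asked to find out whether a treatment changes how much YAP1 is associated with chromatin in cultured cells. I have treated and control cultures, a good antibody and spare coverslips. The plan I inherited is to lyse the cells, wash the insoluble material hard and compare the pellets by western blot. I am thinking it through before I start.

Loosely bound YAP1 can escape during extraction even when histones remain. For nucleus versus cytoplasm I would fractionate normally, but these washes could erase my difference.

So I'll first link proteins in rinsed, intact cells with 1 mM DSP for half an hour, then quench with Tris. YAP1 should then withstand 6 M guanidine lysis while actin leaves. After five PBS rinses, I'll sonicate the pellet in sample buffer and undo the links with DTT at 70°C.

Not every lab sees major loss, so I'll leave one dish uncrosslinked and stain those coverslips to check.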